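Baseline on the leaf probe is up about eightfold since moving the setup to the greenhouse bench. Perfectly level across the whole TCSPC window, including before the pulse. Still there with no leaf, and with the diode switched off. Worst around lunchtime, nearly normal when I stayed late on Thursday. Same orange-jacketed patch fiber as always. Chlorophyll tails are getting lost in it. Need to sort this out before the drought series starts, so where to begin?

This is almost certainly daylight getting in, since it's flat in time, survives with the diode off and peaks at noon. Orange jackets aren't lightproof, so the fiber is my first suspect, though the tip and connectors could leak too.

I'll start around midday with the diode off, watching the count rate while covering one section at a time with aluminum foil:

1. Cap the tip and leave it capped. A drop means I need an opaque leaf clip with a black foam seal and backing, since leaves transmit far-red light well.
2. Wrap the whole fiber. A drop here calls for opaque black sleeving or a steel-jacketed cable, though foil will do for now.
3. Cover the connectors, filter holder and detector. If that helps, they go in a ventilated, lightproof box.

If the baseline stays high with everything covered, the detector is probably warm and producing more dark counts. I'll confirm with its own port capped, then cool it or move it out of the greenhouse.

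Subtracting the baseline leaves its noise behind, so I want it near the old level before fitting the remainder as a constant. Failing that, I can measure after dark. For the drought series, I'll keep the time of day and time in the clip fixed, because shading the leaf changes its chlorophyll lifetime.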